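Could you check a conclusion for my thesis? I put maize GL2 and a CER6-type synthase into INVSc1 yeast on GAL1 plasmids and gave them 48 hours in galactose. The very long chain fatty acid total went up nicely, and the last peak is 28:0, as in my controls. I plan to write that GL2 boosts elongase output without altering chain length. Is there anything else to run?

Yes, run one more experiment before writing that sentence. Maize pairs can look exactly like yours on galactose yet produce 30:0 under another expression regime.

Keep your diploid, but move both genes behind GPD on high-copy vectors. Grow for 72 hours at 30°C on selective glucose, making all three changes, as nobody knows which matters. Carry along empty vector and each gene alone, and verify trace 30:0 detection with a standard. If only the pair makes it, confirm in a second diploid. For now, state your conditions and say they may hide extension.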